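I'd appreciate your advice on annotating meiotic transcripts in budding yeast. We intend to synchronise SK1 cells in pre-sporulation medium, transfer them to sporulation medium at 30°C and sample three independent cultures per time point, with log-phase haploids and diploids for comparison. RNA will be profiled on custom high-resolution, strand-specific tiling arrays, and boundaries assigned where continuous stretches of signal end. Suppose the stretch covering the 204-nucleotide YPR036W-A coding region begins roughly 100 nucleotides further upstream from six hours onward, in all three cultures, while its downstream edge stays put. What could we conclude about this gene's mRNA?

The observation is a reproducible gain of same-strand signal immediately upstream of the gene, with no change at the downstream edge. The simplest explanation is an mRNA with a longer 5′ end.

Array probes do not show that neighbouring signals belong to one molecule, so a separate transcript deserves consideration. To mimic this result, it would have to be only about 100 nucleotides long, lie on the same strand, accumulate during meiosis and end so close to the gene's usual start that no gap appeared. Short upstream transcripts exist in yeast, but they are generally unstable and often longer than this. Alternative start sites, by contrast, are common in meiosis and require only the activation of a nearby promoter. A separate RNA is therefore much less likely, and strand specificity excludes an ordinary divergent transcript.

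Boundary precision is the other consideration. Probe spacing and differences in affinity blur an edge, and a more abundant RNA can lift weak terminal probes above background. On a high-resolution array, this would typically move a boundary by roughly a few tens of nucleotides at most. A shift of 100 nucleotides spans multiple probes, and the stationary downstream edge also argues against general broadening of a stronger signal.

The reasonable conclusion is that, from about six hours into sporulation, YPR036W-A produces an mRNA whose 5′ leader is roughly 100 nucleotides longer, most likely from an upstream transcription start site, with no detectable change at its 3′ end. The shorter form may persist alongside it, because its signal lies entirely within that of the longer one. The result does not itself imply a longer protein or altered translation. It can be annotated as a meiotic 5′-extended isoform, with 5′ RACE available if the exact start nucleotide is needed.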